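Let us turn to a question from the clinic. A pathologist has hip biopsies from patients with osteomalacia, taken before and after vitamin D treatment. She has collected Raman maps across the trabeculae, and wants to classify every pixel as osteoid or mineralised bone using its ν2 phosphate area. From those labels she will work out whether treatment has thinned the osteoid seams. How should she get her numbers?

Bone's organic matrix scatters right beside ν2, producing a shoulder near 393 cm⁻¹. Integrate the whole region, and even osteoid seems to contain mineral, so her seams could look too thin. Pin the baseline on that shoulder, and she subtracts true phosphate.

So she should keep her anchors outside 380–410 cm⁻¹ and model 375–500 cm⁻¹ with five Gaussians. One stays near 392 for the matrix. Four start around 420, 430, 450 and 460, kept too narrow to swallow the shoulder. She adds up those four areas alone, and only then labels her pixels.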